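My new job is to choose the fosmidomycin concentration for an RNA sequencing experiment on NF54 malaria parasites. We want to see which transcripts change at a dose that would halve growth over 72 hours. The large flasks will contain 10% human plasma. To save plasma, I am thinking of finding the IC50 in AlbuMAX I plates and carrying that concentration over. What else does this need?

The dose has to come from the medium that will be in the flasks. NF54 draws on plasma lipid through its prenol kinase, and this relieves some of fosmidomycin's block. Delipidating the plasma alone moves the IC50 down around threefold. A dose borrowed from another medium could leave me sequencing parasites that are much less inhibited than I intended. Equally healthy stock cultures wouldn't warn me, because salvage is dispensable until the drug goes in.

Could I just triple the AlbuMAX value? No, that factor compares whole with delipidated plasma, and my donor's factor may differ. Nor is AlbuMAX a zero point, since parasites still get kinase-dependent protection in it, from a source nobody has pinned down.

I'll set aside enough of one plasma lot for both the pilot plates and the flasks. Then I'll run three 72-hour titrations at 10%, using the same red cells and readout, with untreated controls. I'll dose the flasks at that IC50 and put the plasma source, lot and concentration in the sequencing metadata.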